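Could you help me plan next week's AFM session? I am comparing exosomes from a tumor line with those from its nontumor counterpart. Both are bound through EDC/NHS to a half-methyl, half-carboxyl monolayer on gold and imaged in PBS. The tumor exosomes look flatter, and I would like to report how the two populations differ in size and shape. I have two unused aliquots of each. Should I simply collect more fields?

Spend the session on a different surface. Yours can exaggerate flattening in softer vesicles and roughly halve volume-based diameters, perhaps through breakage or biased attachment. Neither extra fields nor a volume correction will recover absent vesicles.

Anchor one aliquot of each on poly-L-lysine/glutaraldehyde mica, where you can expect more particles and taller profiles. Send the others for electron microscopy, because this advice has slender support. Trust whichever surface better reproduces those sizes, and see whether the shape difference persists there. Describe any remaining difference as one between immobilized exosomes.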